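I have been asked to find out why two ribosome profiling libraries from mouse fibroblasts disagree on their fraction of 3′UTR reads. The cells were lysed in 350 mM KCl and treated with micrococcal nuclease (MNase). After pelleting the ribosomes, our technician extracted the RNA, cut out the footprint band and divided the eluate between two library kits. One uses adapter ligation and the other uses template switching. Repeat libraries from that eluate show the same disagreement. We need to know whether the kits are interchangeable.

Could digestion explain this? With separate MNase reactions I would suspect it, since salt spares 3′UTR footprints while extra digestion removes them, and 350 mM can leave more than 100 mM. That finding varies among labs, and I would verify it on split lysate if our buffers differed.

But both kits received RNA from a single finished digest. The discrepancy arose afterward, so I will do an ordinary kit comparison. I will trim each library appropriately, map them identically, and compare insert lengths, end-base preferences and 3′UTR shares within each read length.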